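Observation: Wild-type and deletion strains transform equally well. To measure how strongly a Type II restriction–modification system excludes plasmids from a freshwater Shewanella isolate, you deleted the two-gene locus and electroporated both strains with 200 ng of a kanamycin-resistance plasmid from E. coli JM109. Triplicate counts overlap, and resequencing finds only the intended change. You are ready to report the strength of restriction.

Report it as undetermined for now. Removing the methyltransferase can derepress a methylation-dependent nuclease, replacing the deleted barrier without any further mutation. Make a mutant lacking only endonuclease activity. With unprotected plasmid, fold restriction equals its transformants per microgram divided by the wild type's. Next, transform the two-gene mutant with plasmid from JM109, the wild type and itself, after growth with either a methyltransferase construct or empty vector. A preference for its own plasmid that shrinks when methylation returns indicates that a second barrier was masking the first.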